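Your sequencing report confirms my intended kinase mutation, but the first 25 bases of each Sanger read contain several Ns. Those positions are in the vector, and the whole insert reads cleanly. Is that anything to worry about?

No, that's normal. The first 20 to 40 bases of a Sanger read are usually unreliable because the shortest fragments resolve poorly. Your Ns are in the vector, the mutation is confirmed and the whole insert reads cleanly, so go ahead and use the construct.

If you ever need to read a junction that falls in that stretch, such as to check a tag's reading frame, use a primer 50 to 100 bases further back.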